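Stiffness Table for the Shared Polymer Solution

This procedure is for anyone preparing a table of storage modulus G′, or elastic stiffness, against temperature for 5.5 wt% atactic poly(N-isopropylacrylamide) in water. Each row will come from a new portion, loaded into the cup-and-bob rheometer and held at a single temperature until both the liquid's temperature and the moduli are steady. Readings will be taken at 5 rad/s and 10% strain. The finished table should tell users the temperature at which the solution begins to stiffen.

1. Use the holds as planned. Trouble arises when this solution is heated continuously at 1–2 °C/min in a cup and bob, where its G′ upturn is recorded at a lower temperature than on slow ramps. Because that finding varies among labs, people who use ramps should compare rates. Here, every reading is taken at equilibrium, so there is no heating rate to compare.
2. Record G′ once each hold has settled. By then neither the liquid nor the sensor is catching up, and a new portion brings no history from an earlier run.
3. Enter each temperature exactly as measured. An allowance for lag would put an error into a sound value.
4. Plot G′ against temperature and find where it leaves its baseline. Quote the two temperatures that bracket the rise, because their spacing sets your resolution.
5. Call this interval the onset of stiffening, since this solution starts to stiffen a few degrees or less before it gels. File the table and release it for use without a rate correction.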